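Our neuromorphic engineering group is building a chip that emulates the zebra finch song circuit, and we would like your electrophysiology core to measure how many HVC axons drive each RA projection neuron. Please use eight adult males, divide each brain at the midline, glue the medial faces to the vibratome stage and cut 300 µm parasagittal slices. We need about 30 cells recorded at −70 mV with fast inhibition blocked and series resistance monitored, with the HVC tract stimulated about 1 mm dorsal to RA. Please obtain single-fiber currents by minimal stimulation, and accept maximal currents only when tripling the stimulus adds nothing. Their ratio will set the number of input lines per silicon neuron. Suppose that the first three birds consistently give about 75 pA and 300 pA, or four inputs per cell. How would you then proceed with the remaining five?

A ratio of four tells me how many inputs I can recruit from the electrode in that slice, whereas the chip needs the number a neuron has in the bird. Those agree only if most of its HVC axons stay within a 300 µm slab over the millimeter between electrode and RA. Gluing the medial face down fixes the cutting plane parallel to the midline, and the tract need not follow it. A mismatch of just ten degrees moves an axon about 175 µm sideways over that distance, enough to carry it from the middle of the slice out through a face.

The plateau on tripling the stimulus persuades me that weak stimulation is not the problem, but no stimulus can recover an axon cut between the electrode and the cell. Agreement among three birds does not reassure me either, since the same cut should lose a similar share each time.

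Other explanations worry me less. Blocking fast inhibition removes its shunting effect, and 300 pA through a reasonable series resistance produces an error of only a few millivolts. LMAN inputs act largely through NMDA receptors and should contribute little at −70 mV. Minimal stimulation might sometimes recruit two fibers, but 75 pA is plausible for one axon making several contacts, and clean steps from failures to responses would support that. Cutting axons should largely spare this unitary current while reducing the maximum, so the 300 pA is the number I distrust.

I think undercounting is a substantial risk, though I can't tell its size from these data. Five more birds prepared identically would only make the same estimate more precise.

I would therefore use the next two birds to test the plane, cutting one hemisphere as specified and tilting the other to follow the fibers from HVC into RA, with recording conditions unchanged. If maximal currents rise while single-fiber currents stay near 75 pA, the original cut was losing inputs, and I would use the tilted plane for the last three birds and base the estimate on it. If the two agree with the tract visibly continuous, I would finish as planned. Meanwhile, please treat four as a lower bound and leave the number of input lines open.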